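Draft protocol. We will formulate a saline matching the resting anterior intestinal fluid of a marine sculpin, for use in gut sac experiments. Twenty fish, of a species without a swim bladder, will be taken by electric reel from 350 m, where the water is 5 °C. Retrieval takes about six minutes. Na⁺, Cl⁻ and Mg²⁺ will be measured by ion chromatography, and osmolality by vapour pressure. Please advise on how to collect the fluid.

Comments. Expanding gas is the usual fear with deep catches, but these fish have no swim bladder to crush the gut.

My concern is that you will be pulling an open tube quickly through one liquid in order to learn about another liquid inside it. Whenever collection can drive the surroundings into a specimen, the sample may be a mixture before anyone touches it, and prompt handling merely preserves the mixture.

Here the fish travels at about 1 m/s through water that has more NaCl and less Mg²⁺ than its intestinal fluid, and the anterior segment is nearest the way in. A saline copied from freshly landed fish would probably be too salty and too poor in magnesium, so every gut sac would face an unnatural load.

Even a few minutes of ascent can apparently force seawater into the intestine, and leave what looks like an absorption gradient. Base the recipe on recovered fish.

1. Confirm that the species survives ascent, and put most of the catch straight into aerated seawater at 5 °C. Sample the rest on deck as a capture-affected comparison.
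2. Hold the fish quietly. Nine days to seven weeks is workable, but the minimum is unknown, so stagger sampling and look for a plateau.
3. Leave them unfed and unhandled for at least the last four days.
4. Take blood, euthanise, drain each segment separately and remove solids, treating both groups alike.
5. Check that gut and plasma osmolality nearly match in each fish used for the recipe.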